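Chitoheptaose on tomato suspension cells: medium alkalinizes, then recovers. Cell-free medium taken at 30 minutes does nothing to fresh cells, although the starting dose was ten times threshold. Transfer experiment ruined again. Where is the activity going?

My best bet is that tomato chitinases are cutting the heptamer into short, weakly active fragments. Ten times threshold is very little material, so binding or uptake could also remove it.

1. I'll incubate heptamer for 30 minutes in cell-free conditioned medium, boiled conditioned medium and fresh medium, then assay each. Loss only in the unboiled conditioned medium means secreted enzymes.
2. If all stay active, I'll suspect wall-bound enzymes or binding, and use fewer cells.
3. I'll spike the inactive medium with fresh heptamer and test immediately. A normal response excludes an inhibitor or unresponsive recipients.

For the next transfer, I'll use washed, re-equilibrated cells and a tenfold higher dose, sample at 2, 5, 10 and 30 minutes, and boil the filtrates immediately, matching their pH before testing.

Washed cells keep secreting, so if loss persists I'll try the chitinase inhibitor acetazolamide at 1 mM, from 30 minutes before dosing onward. It may not work in tomato and also inhibits carbonic anhydrases, so I'll check its effects on pH and flg22 responses.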